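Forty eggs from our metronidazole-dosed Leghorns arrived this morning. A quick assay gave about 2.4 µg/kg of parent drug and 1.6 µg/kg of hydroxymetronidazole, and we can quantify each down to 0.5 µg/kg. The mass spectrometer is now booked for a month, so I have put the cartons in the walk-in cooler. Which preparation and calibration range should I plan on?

Homogenise those eggs today and freeze single-use aliquots at −20 °C. Both compounds should then hold until your run, so your present preparation and validated matrix-matched calibrators spanning 0.5 to 5 µg/kg should suffice.

The cooler would leave roughly 2.4 × 0.40 = 0.96 µg/kg of parent and 1.6 × 0.25 = 0.40 µg/kg of metabolite. You would then need solid-phase extraction with concentration, validated well below 0.40 µg/kg. Those forecasts are uncertain, so try to recheck stored portions against today's values before the main run.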